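A detector that relies on one feature of its target undercounts any form lacking that feature.

In gene trapping, a cell splices its own RNA onto a fluorescent reporter, and primers aimed near the intended join identify the gene. Splicing sometimes uses a later site, removing the primers' target. The cell still glows, but its transcript goes undetected.

Similarly, oceanographers count the symbiont Richelia inside diatoms by its orange fluorescence. In some blooms it shines red, for unknown reasons, and blends with its host's chloroplasts on the filter. Occupied diatoms are scored as empty.

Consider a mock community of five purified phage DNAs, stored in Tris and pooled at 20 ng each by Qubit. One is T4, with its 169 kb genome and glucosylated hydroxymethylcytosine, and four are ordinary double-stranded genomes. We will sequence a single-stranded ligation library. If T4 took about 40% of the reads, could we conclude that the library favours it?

The expected shares assume that one detector responds equally to different chemical forms, and any form it partly misses will be dispensed too generously. Dye fluorescence corresponds to the primer site or orange glow, and T4 to the overlooked variant. Because this undercount precedes pooling, it surfaces as extra reads, for which the library would be wrongly blamed.

Qubit appears to under-read T4 about threefold, probably because the modification interferes with the dye. Ligation recovers this DNA fairly well, whereas multiple displacement amplification loses it severely. The pool therefore holds roughly 60 ng of T4 in 140 ng, predicting 43% without any favouritism. Before judging the library, measure the RNA-free stocks by absorbance, rebuild the pool on those values and sequence again.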